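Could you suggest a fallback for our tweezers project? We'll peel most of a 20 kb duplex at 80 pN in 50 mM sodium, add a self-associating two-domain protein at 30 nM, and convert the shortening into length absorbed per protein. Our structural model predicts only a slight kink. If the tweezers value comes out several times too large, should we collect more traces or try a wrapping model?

Your conversion assumes that a single strand carries the force both before and after binding, yet there are two in the tether. When a load gets spread over parallel supports, each is strained less, and the whole thing becomes shorter.

Your peeled complement starts out slack, but a protein that sticks to itself and to DNA could tie it to the taut strand. That is probably why some proteins shorten melted duplex far more than they shorten a lone strand. More traces would only refine the inflated number, and a wrapping model could give it a structure that doesn't exist.

I'd first fit bare single-stranded DNA to the extensible freely jointed chain and evaluate x(F) − x(F/2), where x is extension. At 80 pN, complete coupling gives about 0.05 nm/nt with no compaction, approaching a micrometre for you. A match points to coupling, and a smaller value leaves partial coupling open.

Then build a construct nicked twice on one strand, overstretch it to release the intervening piece, and repeat under identical conditions. Check from binding and washout rates that occupancy is high, and test your kink model against that tether's shortening at several forces.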